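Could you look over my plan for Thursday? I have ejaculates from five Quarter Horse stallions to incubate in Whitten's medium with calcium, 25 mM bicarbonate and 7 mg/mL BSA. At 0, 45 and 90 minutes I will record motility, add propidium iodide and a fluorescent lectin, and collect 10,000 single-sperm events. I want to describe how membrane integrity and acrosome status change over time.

Change the preparation before Thursday. Your swimmers will agglutinate in that medium, leaving the single-sperm gate enriched for dead cells. Integrity could read 20–30 points low, and total acrosome reaction will read high.

Keep your motility readings. At each time, dilute another aliquot to one million sperm in 1 mL of Dulbecco's PBS. Working in darkness, give it 1 µL of fixable red viability dye for 30 minutes, then 145 µL of 16% paraformaldehyde. With viability locked in, you can safely break up the aggregates.

Wash, apply 200 µL of 1% Triton X-100 for 10 minutes, and wash again. Resuspend in 133 µL of Accumax, stain for 10 minutes with FITC-PSA at about 37.5 µg/mL, and add 200 µL more Accumax before running.

Dye-dim sperm were intact, and PSA-dim sperm have reacted, because the cells are now permeabilized. Plot integrity beside motility at every time. A deficit well beyond four points should send you to the microscope to look for surviving aggregates.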